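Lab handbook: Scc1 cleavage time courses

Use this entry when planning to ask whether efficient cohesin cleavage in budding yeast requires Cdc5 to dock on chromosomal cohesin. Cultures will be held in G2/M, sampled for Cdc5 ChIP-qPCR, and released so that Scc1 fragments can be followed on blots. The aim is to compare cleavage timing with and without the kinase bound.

1. Choose Cdc5-W517F/V518A/L530A to strip nearly all the kinase from cohesin. The phosphate-pincer allele H641A/K643M leaves half or more in place, so normal cleavage in that strain cannot show that docking is dispensable.
2. Maintain the strain with galactose-driven wild-type CDC5, because the triple mutant cannot support growth. One workable shut-off is 3 hours in 2 µM α-factor, 30 minutes in YPD with α-factor, then 2–3 hours in YPD with 80 µg/ml benomyl after washing out the pheromone.
3. Measure several arm cohesin sites against wild-type and untagged controls, since the time course is interpretable only once recruitment is gone.
4. Blot for soluble Cdc5 to catch protein loss. If the substitutions should also disturb folding, cleavage could slow for unrelated reasons despite equal bands.
5. Repeat with Scc1-S183A/S194A/S195A/S219A/S220A, after verifying that it binds chromosomes. This displaces Cdc5 without mutating the kinase.

Attribute a cleavage delay to docking only when the kinase and Scc1 mutants agree.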